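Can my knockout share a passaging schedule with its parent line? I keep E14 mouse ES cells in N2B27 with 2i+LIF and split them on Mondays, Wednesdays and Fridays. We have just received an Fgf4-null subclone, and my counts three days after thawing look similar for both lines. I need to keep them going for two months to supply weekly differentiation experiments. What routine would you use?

Best answer: Counts taken soon after thawing capture only a few divisions, so they can miss a later slowdown. Fgf4-null cells can proliferate far more slowly during prolonged serum-free 2i+LIF culture, even though MEK is already inhibited. Keep your knockout on fibronectin in 2i+LIF plus 10% fetal bovine serum, starting now, and split it according to its own counts. Remove the serum at least one day before each experiment, because it supplies signals of its own. This advice rests on one laboratory's experience, so keep counting both lines throughout the two months.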